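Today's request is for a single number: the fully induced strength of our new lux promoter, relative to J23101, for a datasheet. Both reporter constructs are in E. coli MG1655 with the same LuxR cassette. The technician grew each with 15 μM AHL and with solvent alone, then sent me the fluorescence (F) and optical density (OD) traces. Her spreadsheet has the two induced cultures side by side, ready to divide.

I need the solvent-only J23101 column instead. LuxR with AHL can suppress J23101 even in normally growing cells, so the induced pair could overstate our promoter severalfold. I will remove backgrounds, take the exponential-phase mean of S = (dF/dt)/OD, and report S(lux, induced)/S(J23101, solvent), noting that the reference carried LuxR without AHL. Little is known about how this varies between strains, so I will check ours by calculating 1 − S(J23101, induced)/S(J23101, solvent). Showing that fractional loss is the induced reference's only job.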